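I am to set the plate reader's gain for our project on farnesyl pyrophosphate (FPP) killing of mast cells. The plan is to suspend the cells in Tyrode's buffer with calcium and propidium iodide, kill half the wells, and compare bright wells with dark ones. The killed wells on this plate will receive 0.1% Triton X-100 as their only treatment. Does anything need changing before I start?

Dosing straight into Tyrode's is the usual approach, and with FPP it can be wasteful: a mast cell line can need several times more than in plain saline with calcium added last. Whether order or buffer composition explains that is still open. But my plate gets only Triton. The detergent dissolves membranes without needing calcium, and there is no FPP here to save. I will keep Tyrode's, add the detergent directly, and set the gain so that the brightest wells stay below saturation.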